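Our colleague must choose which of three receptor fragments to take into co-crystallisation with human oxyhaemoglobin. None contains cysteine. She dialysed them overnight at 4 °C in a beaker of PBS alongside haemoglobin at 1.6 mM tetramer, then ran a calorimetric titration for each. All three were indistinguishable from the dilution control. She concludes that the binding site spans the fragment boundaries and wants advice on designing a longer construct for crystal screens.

A flat titration can help locate a binding site only if the proteins were still able to bind when loaded. Oxyhaemoglobin above roughly 1 mM tetramer can lose that ability during one cold night without reductant. The likely agents are superoxide and peroxide from autoxidation, which can alter side chains while the haem spectrum stays normal. Her three negatives share one suspect stock, so they do not yet justify recloning.

She should first repeat the mapping with fresh proteins, as late addition of reductant may not undo the damage. They need overnight dialysis at 4 °C in excess PBS with newly added 1 mM β-mercaptoethanol (70 μL neat per litre). That dialysate should supply all dilutions and controls.

Next, she should deliver about 1.3 mM tetramer in 2 μL injections into each fragment at 130–200 μM and 25 °C. Subtracting a full haemoglobin-into-dialysate run removes the heat of tetramer dissociation. A fitted stoichiometry near 0.5 tetramers per fragment would indicate one fragment per αβ dimer, which also guides mixing for crystallisation.

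For confirmation, she should gel-filter fresh proteins into a common buffer, immediately titrate 600–800 μM fragment into 20–40 μM haemoglobin, and subtract the fragment's dilution heat. Reductant can be omitted here. Affinities should agree approximately, though poor solubility may prevent saturation.

The oxidative explanation is unproven and its generality uncertain. She can test her own case by offering a known binder both the original and protected stocks. Failure with the original alone points to handling.

Any fragment that remains negative should then be tried at another temperature, in case its binding enthalpy is near zero, and by pull-down or NMR. A longer construct becomes worthwhile if those also show nothing. Otherwise, she may already own the fragment she needs.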